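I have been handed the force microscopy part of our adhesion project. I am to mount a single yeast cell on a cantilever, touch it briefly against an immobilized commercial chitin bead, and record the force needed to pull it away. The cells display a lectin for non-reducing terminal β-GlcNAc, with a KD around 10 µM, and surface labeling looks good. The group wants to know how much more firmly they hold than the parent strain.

What will the cell actually touch? Its lectins cannot grip the sides of chains, and each chain has just one usable end, perhaps buried in a crystallite. Plentiful lectin gives no avidity unless several ends lie within that tiny contact patch. I could spend a week recording background forces from perfectly functional cells, and calculating total ends per bead would not warn me.

I will therefore partially digest some beads with mixed endo- and exochitinases before mounting them, keeping others untreated. My unvalidated first attempt will be 0.1–1 mg/mL at pH 6 and 25 °C, with samples at 15, 60 and 240 minutes. Thorough rinsing should clear the competing soluble sugars. I want the lightest digestion that clearly distinguishes displaying from parent cells and leaves intact beads to press against.

Then I will measure both strains against both surfaces at matched contact force, dwell time and retraction speed. The explanation about ends is inferred from bead adhesion, so I need to check it on this instrument. Any extra force should depend on display and fall with free GlcNAc.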